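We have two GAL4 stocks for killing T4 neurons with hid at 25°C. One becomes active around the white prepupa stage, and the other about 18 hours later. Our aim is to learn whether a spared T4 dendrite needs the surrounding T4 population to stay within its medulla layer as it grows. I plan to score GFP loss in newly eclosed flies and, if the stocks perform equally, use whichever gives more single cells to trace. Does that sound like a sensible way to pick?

Scoring eclosed flies would make two very different ablations look equivalent. Both stocks should remove nearly everything by then. Yet when dendrite growth ends, around 72 hours after puparium formation, the later driver leaves about half the signal and the earlier about a seventh. Those are rough figures from limited data.

Compare your stocks between 36 and 72 hours as well. Express membrane GFP with hid, counterstain the neuropil, and calculate mean GFP divided by mean counterstain at a matched location and depth. Express each result as a fraction of the same driver's value without hid at that age. Verify loss with a LexA reporter, since cells that GAL4 has not reached are unlabelled.

The earlier stock yields fewer isolated survivors, so selecting for yield favours the weaker ablation. Heat-shock to spare cells once they start emerging, ahead of driver onset, and check layering and input targeting.

Pick the stock leaving least during growth, provided the tissue and survivor numbers are adequate. Interpret normal layer restriction only for stages when the neighbours were mostly gone.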